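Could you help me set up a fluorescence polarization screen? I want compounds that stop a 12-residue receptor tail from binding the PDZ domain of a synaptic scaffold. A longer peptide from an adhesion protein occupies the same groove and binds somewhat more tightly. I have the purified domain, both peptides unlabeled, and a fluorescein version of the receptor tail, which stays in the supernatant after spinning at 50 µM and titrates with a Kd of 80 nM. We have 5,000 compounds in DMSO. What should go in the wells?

Use your fluorescein-labeled receptor tail as the tracer.

Labeling the peptide you want to block causes trouble when the dye makes it insoluble, or when it binds so weakly that a useful signal takes a great deal of protein. In those cases you would label a tighter partner of the same site and keep your own peptide unlabeled. Your labeled tail is soluble far above its working concentration and has a Kd of 80 nM, so neither problem applies. Labeling the adhesion peptide would cost a synthesis for little gain.

1. Start with 10 nM tracer, and check that its fluorescence is well above the buffer background on your reader.

2. Repeat the protein titration in the screening plates with the final DMSO concentration. Record the Kd and the polarization of free and bound tracer.

3. Set total protein to P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the fraction bound. With f = 0.5 and an unchanged Kd, this is 80 + 5 = 85 nM. Much more protein would make inhibitors look weaker.

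4. Titrate the unlabeled receptor tail to at least twenty times its expected inhibition constant. A top concentration of 2 µM is a reasonable start. Require a sigmoidal fall toward the free-tracer value, which shows that binding does not depend on the dye alone.

5. Put free tracer, tracer with protein, and a displacing dose of unlabeled tail on every plate, all with matched DMSO. Flag compounds that change total fluorescence.

6. Retest hits across a dilution series. Fit the full competitive equilibrium, because the IC50 overstates the inhibition constant.

7. Confirm hits by pull-down with the receptor. Test the adhesion protein too if selectivity matters, since a compound in that groove may block both.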